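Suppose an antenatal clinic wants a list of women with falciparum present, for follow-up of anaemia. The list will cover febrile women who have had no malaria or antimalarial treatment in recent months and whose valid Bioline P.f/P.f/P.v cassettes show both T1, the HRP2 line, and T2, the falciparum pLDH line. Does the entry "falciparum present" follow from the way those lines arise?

Start from what can produce each line. T2 can come from falciparum or from some malariae and ovale infections. T2 alone therefore leaves the species open and, because labs' results disagree, calls for checking local lots against PCR.

T1 detects HRP2, which only falciparum makes. Malariae or ovale by itself thus cannot explain both lines, and every woman on this list has both. HRP2 can linger after cure, but recent infection and treatment are excluded. The ordinary reading follows, so enter "falciparum present" and treat under the pregnancy guidelines.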